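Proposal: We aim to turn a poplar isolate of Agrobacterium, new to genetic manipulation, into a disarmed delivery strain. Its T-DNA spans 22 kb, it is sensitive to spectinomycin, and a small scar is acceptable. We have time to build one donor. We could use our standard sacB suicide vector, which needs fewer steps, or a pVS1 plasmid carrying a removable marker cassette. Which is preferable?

Review: The options differ in how long the donor lasts in an unfamiliar host. DNA that is soon lost offers a narrow window for a rare exchange, whereas DNA that is inherited should offer many generations. With your standard vector, you could spend the whole project screening cells in which nothing had integrated.

That is a real risk in Agrobacterium, where suicide exchange succeeds in one strain and yields no crossovers in another, regardless of counterselection. The cause hasn't been identified, and support for the alternative is slim, but with one attempt I would choose pVS1.

Use a backbone without T-DNA borders, bearing sacB and eforRed. Take 1 kb arms from beyond the outermost borders, and set spectinomycin resistance and sfGFP between them, inside direct FRT repeats. Culture about eight transformants overnight without antibiotics, since streaking straight onto sucrose can give poor plasmid loss. Plate on M9 with spectinomycin and 10% sucrose. Red survivors still have the backbone, so keep those showing only green, confirm them by PCR from outside the arms, and excise the cassette with Flp.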